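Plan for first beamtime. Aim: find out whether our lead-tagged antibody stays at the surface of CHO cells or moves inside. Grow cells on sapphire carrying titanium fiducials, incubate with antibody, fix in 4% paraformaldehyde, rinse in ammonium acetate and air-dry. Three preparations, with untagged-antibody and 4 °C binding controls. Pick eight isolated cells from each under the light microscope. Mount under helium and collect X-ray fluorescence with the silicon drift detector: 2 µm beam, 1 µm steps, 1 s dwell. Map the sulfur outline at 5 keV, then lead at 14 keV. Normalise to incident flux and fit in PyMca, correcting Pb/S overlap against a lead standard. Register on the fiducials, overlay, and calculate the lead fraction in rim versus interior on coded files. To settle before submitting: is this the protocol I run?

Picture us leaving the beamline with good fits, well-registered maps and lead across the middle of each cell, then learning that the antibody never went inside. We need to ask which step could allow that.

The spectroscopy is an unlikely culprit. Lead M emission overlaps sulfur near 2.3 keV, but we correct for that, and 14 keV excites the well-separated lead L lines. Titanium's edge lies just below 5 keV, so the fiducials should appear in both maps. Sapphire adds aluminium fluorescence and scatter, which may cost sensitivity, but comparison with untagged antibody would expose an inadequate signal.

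Could the cell itself change between maps? We record lead only after a full scan at the more strongly absorbed 5 keV. Principles alone cannot tell us the effect, but the few measurements we have to go on suggest that fixed, dried cells can shrink during that exposure, though findings differ between laboratories.

We would then see perfectly matched fiducials, a depleted rim and lead lying inside the sulfur outline. We would call that uptake, when the surface had simply retreated with its antibody. Even the 4 °C cells might look as though the cold block had leaked.

Let's therefore record all 14 keV lead maps first and the 5 keV outlines last. We should also photograph a few spare cells before and after a 5 keV scan, and reduce that dwell if they contract.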